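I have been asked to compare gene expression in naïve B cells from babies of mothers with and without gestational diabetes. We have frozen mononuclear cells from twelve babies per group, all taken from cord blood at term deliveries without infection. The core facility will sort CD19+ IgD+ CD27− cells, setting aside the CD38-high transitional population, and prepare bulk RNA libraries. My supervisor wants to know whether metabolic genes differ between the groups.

Do I need anything beyond the ordinary sort? With adult patients, I would worry that memory cells lacking CD27 had entered this gate. Their share can change with disease and masquerade as altered expression in naïve cells, so I would count receptor mutations in each donor's fraction. Laboratories disagree about how much contamination occurs, which is a reason to measure it in any adult follow-up.

But that problem needs a sizeable memory pool, and these samples are cord blood from uninfected newborns. Both groups have made very few memory B cells, leaving almost none to stray into the gate. Dedicated receptor sequencing would add little, and further CD20, CD21 and CD24 gates would waste scarce material. Transitional cells are plentiful at birth, but the facility's plan already deals with them.

I will book the sort as proposed and spread both groups across sorting days and library batches. Then I will run the usual differential expression analysis, with each baby as a replicate and with sex and delivery mode as covariates.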